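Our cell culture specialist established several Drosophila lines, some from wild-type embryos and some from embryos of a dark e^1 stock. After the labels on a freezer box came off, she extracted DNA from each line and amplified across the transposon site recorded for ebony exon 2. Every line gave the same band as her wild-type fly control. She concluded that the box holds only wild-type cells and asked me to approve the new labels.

I would hold off, because e^1 itself can give a normal-sized band at its annotated insertion site. Findings differ among laboratories, so run the same PCR on dark adults from the founding stock. If they match wild type, this gel cannot identify the cells. Sequence both founding stocks for a distinguishing polymorphism near ebony, validate it on known flies, and retype the lines. For future cultures, use e^11, whose deletion of around 500 bp shows up in ordinary PCR. It makes no detectable Ebony protein, although its mRNA is elevated.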